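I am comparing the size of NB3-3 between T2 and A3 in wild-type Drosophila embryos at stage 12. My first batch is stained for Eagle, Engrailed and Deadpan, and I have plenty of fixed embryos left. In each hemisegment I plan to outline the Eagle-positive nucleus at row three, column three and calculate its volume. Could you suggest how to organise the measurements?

Stain your spare embryos with Msh added before measuring anything. At stage 12, T2 has five Eagle-positive neuroblasts per side, while A3 has four, counting the NB6-4 glioblast. The extra one, provisionally called NB3-4, is Msh-positive and occupies row three, column three, so your rule would compare two different cells.

In both segments, outline the nucleus that has Eagle and Deadpan but lacks Engrailed and Msh. That is NB3-3, and in T2 it lies immediately lateral to NB3-4. This arrangement rests on one study, so confirm it by eye in your embryos.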